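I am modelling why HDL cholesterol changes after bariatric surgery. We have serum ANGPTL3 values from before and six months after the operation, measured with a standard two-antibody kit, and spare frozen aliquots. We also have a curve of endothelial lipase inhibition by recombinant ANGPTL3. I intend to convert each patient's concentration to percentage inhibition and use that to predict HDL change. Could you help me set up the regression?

Change the predictor before fitting anything. Your curve describes mostly trimeric protein, but your kit also counts monomer, which appears to be inactive and the main form in serum. You would probably enter the curve at more than twice the relevant concentration.

Reassay the aliquots with one N-terminal monoclonal serving as both capture and detection antibody, so that single chains give no signal. Use a standard of verified trimer content. Check that size-fractionated serum gives one early peak, which rises with a wild-type spike but barely changes with monomeric L124A. Correct for any reaction with purified ANGPTL3/8.

Then regress HDL change on the change in trimer concentration, with your usual covariates. Use samples with matched fasting, because meals raise ANGPTL3/8 and slightly lower trimers. Report total ANGPTL3, ANGPTL3/8 and the trimer-to-total ratio at both visits. The ratio seems fairly stable in health, but the evidence is thin and surgery might shift it.

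Drop the percentage conversion altogether, since even trimer concentrations are not validated predictors of inhibition in vivo.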